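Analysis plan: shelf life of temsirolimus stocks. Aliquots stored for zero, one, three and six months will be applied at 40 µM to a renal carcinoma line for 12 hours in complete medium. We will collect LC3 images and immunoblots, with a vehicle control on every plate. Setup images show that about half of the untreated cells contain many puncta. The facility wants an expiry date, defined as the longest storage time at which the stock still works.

Abundant puncta in untreated cells suggest high basal autophagic flux. LC3-II settles at roughly its formation rate divided by its clearance rate constant, so active drug can lower it by speeding clearance. Requiring a rise could condemn fresh stock and favor degraded aliquots.

We will therefore establish the direction first, since the evidence for a fall comes from one line at a high dose. Fresh, trusted drug will be run independently at least three times at constant subconfluent density, comparing vehicle, drug, 40 µM chloroquine and the combination, with viability monitored. The treated-to-vehicle ratios will set the limits.

If the reference lowers LC3, a stored aliquot passes when the punctate fraction and LC3-II/actin both fall below vehicle and within those limits, chloroquine prevents the fall, and phospho-S6 is lost without chloroquine. Unchanged or increased LC3 triggers quarantine and retesting. A run is void if the reference fails or chloroquine alone causes no accumulation.

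A saturating dose can hide partial degradation, so the expiry date will also require a dilution series showing retained potency against phospho-S6/total S6.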